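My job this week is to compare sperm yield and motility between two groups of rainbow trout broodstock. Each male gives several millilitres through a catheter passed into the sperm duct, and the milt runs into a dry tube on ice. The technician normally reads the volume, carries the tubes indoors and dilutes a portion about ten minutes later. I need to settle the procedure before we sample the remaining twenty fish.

I will keep collecting into dry tubes, measuring and then diluting. The ten-minute wait would worry me if urine were mixed with the milt, since it can activate sperm prematurely and wear them out before they are examined. That is the difficulty in Senegalese sole, whose tiny yields are pressed out through a pore that is hard to catheterise, and it is why their milt is best drawn directly into extender.

Our catheter takes milt from inside the sperm duct, so it bypasses the urine. Trout sperm stay inactive in their own seminal plasma, and a short wait on ice is ordinary practice. Putting extender in the tubes beforehand would have no early activation to prevent.

I will keep tank water out of the tubes, read each volume directly and dilute a portion by the same factor for every male. Then I will activate subsamples and score motility in triplicate at one fixed time after activation. Both groups will get the same handling, matching that of the fish already sampled.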